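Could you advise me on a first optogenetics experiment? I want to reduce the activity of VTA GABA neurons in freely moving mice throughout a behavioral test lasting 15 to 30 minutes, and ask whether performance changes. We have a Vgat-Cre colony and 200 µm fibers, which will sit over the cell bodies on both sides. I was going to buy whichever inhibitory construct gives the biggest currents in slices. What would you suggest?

Use eNpHR3.0, with steady 532 or 561 nm illumination near 10 mW. It can suppress these cells for 30 minutes in awake mice. Shopping by current size would probably lead you to eArch3.0, whose effect here can fade inside the first minute, inviting a false negative. Neither slice currents nor short flashes establish endurance in vivo.

Support is limited and findings differ between laboratories, so pilot a complete session. Calculate 100 × light-on firing / light-off firing in matched behavioral states, binning by seconds initially and minutes afterward. A climb toward 100% means escape.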